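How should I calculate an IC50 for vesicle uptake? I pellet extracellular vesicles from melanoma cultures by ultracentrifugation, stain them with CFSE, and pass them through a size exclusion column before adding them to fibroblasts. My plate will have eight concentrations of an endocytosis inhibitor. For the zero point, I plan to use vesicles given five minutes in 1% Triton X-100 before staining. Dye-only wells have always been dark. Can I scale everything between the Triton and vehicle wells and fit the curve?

Best answer: First establish that your zero is a zero. Those wells can be almost as bright as vehicle wells, leaving you dividing by noise. CFSE stains protein, and the column collects anything large, so surviving vesicles and aggregates can both reach the cells. Dark dye-only wells exclude neither.

Split one preparation equally, treat half, and compare the column eluates by particle count, fluorescence and electron microscopy. If bilayers remain, try more detergent solution for longer. If you find fluorescent particles without bilayers, try a density gradient. Neither remedy is proven, so check again afterward.

Next, dose equal volumes, including dilutions of the untreated eluate to show that a drop is detectable. Across independent preparations, calculate the percentage remaining as 100 × (Triton − dye-only) / (untreated − dye-only).

A low value supports a detergent-sensitive source. If it stays high, use dye-only as the baseline and call your result an IC50 for cell-associated CFSE-labeled material. Evidence on how often this happens is thin, so test your own preparation.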